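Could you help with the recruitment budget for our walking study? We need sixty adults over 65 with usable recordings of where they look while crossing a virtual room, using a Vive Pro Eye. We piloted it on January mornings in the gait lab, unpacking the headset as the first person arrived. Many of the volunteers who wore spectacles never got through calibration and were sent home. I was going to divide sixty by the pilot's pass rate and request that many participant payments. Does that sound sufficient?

Measure that rate again first, because it probably includes avoidable losses. Spectacles can trap the lower rubber flaps against the headset lenses, hiding the infrared illuminators even when the scene looks normal. Cold lenses also fog.

1. Warm the headset until all lenses stay clear when worn.
2. Hold the flaps down while easing it over the spectacles.
3. After any failure, remove it, inspect, refit, and recalibrate.

Most should pass, although the benefit hasn't been formally quantified. Their gaze will remain less accurate and noisier, so divide sixty by the fraction whose validation error is small enough for your task.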